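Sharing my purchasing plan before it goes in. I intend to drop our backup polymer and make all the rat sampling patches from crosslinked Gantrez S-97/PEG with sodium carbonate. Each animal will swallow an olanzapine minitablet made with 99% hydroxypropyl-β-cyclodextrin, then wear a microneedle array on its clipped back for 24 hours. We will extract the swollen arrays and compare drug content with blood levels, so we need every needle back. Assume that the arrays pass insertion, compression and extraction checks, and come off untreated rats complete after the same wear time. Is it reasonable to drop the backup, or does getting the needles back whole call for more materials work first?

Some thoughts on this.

The main way to lose these needles is for the hydrogel to swell, soften and tear on removal. Sodium carbonate increases swelling by reducing ester crosslinking, so that would be my first concern with this formulation. But your arrays already come off rats complete after the same 24 hours, which tests hydration, movement and peeling together. What remains is whether dosing changes the conditions around the needles.

The cyclodextrin catches my eye because it makes up nearly the whole tablet. Concentrated against an array, it might alter water uptake or interact with the network. Here it is swallowed, though, and hydroxypropyl-β-cyclodextrin is very poorly absorbed from the gut. The amount reaching back skin from a minitablet should be far too small to affect the gel.

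Olanzapine will reach the interstitial fluid, and as a weak base it could associate with the polymer's carboxyl groups. Its concentration will be tiny beside those groups and the salts already entering the patch, so I would not expect a mechanical effect. Binding would matter more for drug recovery, which your extraction checks cover. The drug could also sedate the rats or lower their temperature somewhat, but neither seems likely to strain a patch on the back more than normal activity does.

I see no credible reason for dosed animals to retain needles that untreated animals release whole. It is reasonable to drop the backup and place the order, and I am fairly confident that no further materials work is needed first.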